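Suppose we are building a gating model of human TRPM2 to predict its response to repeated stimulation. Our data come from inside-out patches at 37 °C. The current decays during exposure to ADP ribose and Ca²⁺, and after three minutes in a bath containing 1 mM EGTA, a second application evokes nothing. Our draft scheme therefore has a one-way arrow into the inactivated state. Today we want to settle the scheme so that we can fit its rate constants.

Before we fit anything, that arrow needs testing. Our wash still contains about 1 nM free Ca²⁺. That is too little to open the channel, but if Ca²⁺ favors inactivation, detailed balance says the inactivated state must bind it more tightly. So we write

recovery rate ≈ k₀ / (1 + [Ca²⁺]/K),

where k₀ is the rate without Ca²⁺ and K is the inactivated state's apparent dissociation constant. Human TRPM2 appears to hold Ca²⁺ so tightly that a reversible step looks permanent at 1 nM. We need low picomolar levels.

First, make a wash of 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, adjusted to pH 7.1 with NaOH. Omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the Ca²⁺-bound inactivated state. If you substitute another chelator, estimate free Ca²⁺ as its apparent dissociation constant times total contaminating Ca²⁺, divided by unbound chelator.

Second, add 10 µM dioctanoyl-PIP₂ and 200 µM AMP to every bath solution, to maintain PIP₂ and block TRPM4-like currents. Buffer the pipette with 1 mM EGTA.

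Third, inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺. Wash for ten seconds to several minutes, probing with 1–2 s agonist pulses by fast exchange. Use few pulses, because recovered channels inactivate again unusually quickly.

Fourth, fit normalized peaks against cumulative wash time, excluding pulses. Report the time constant and the plateau, since you should expect only partial recovery.

Finally, give one patch equally long washes in EGTA and then CDTA, using zebrafish TRPM2 as a positive control. Recovery only after CDTA supports adding a Ca²⁺-dependent return path to our scheme.

Treat that path cautiously. The human evidence is qualitative, the picomolar levels are calculated from 25 °C constants, and CDTA might strip structural metals. Our model should not assume recovery in living cells, where Ca²⁺ is far higher.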